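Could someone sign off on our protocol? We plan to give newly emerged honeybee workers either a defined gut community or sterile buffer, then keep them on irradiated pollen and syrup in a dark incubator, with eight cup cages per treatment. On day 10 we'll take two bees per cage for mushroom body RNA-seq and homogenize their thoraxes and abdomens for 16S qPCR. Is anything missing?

You're relying on the calendar to make your animals interchangeable. When development runs at different rates under identical housing, each sample becomes a lottery over stages, and a large stage effect can swamp the one you imposed.

Here, the arm that happens to get more advanced workers will look more forager-like, and you would blame the bacteria or their absence. Grinding the bodies destroys your best means of checking.

Even in the dark, caged bees sort into nurse-like and forager-like states by day 8. State can be associated with around ten times as many brain genes as microbiota, particularly in the region you're dissecting. You need to type each bee before picking brains.

Collect perhaps eight per cage at random. Weigh bodies and guts, use only the gut for qPCR, and score the hypopharyngeal glands blind while the head is open. Freeze the gutted thorax and abdomen at −80°C, unwashed and intact. Profile their hydrocarbons by GC–MS after ten minutes in hexane, and cluster them alongside nurses and pollen foragers from your hives. Bees grouping with foragers should average lower weights and smaller glands.

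Then tabulate state by cage and treatment. If colonization shifts the proportions, sample randomly and report both adjusted and unadjusted results. Otherwise, balance states between arms and fit treatment, state and batch, with cage nested in colony.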